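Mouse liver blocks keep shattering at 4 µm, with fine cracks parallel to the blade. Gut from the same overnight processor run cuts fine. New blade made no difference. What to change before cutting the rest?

Soak the blocks before you cut any more. The liver is almost certainly over-dehydrated and brittle, which is common when mouse tissue goes through an overnight schedule that gut tolerates.

Face each block gently, then leave it face down in ice water or on melting ice for 15 to 30 minutes. Blot it and cut with a slow, even stroke. Discard the first section or two and collect the next few, because the water only penetrates a short way. When the cracks return, soak again for a few minutes without retrimming. Facing all the blocks first and soaking them together saves time, but take them out if the tissue turns white and swollen.

For stubborn blocks, try a few minutes in lukewarm water before the ice, or 10 to 20 minutes in dilute ammonia water or about 10% glycerol. Stick to plain water if the sections are for immunostaining or ISH, unless you can test a spare. Avoid freezer spray and the freezer, since very cold blocks crack more readily. Going to 5 µm may help if the study allows it. Float the sections at about 40 to 42 °C and check one under the microscope before carrying on.

If soaking makes no difference, particularly if you see regular thick and thin bands, the harder tissue may be setting up vibration. Tighten the cassette clamp and blade holder, clear any wax from the cassette edges, and check the clearance angle against the holder's recommended setting. Reprocessing is unlikely to help tissue that is already too dry.

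Next time, give the liver a shorter program. For well-fixed slices about 3 mm thick, start with 20 to 30 minutes per alcohol, two xylenes of 20 to 30 minutes, and three waxes of 30 minutes at no more than 60 °C. If it has to run overnight, use a delayed start with the cassettes held in 70% ethanol.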